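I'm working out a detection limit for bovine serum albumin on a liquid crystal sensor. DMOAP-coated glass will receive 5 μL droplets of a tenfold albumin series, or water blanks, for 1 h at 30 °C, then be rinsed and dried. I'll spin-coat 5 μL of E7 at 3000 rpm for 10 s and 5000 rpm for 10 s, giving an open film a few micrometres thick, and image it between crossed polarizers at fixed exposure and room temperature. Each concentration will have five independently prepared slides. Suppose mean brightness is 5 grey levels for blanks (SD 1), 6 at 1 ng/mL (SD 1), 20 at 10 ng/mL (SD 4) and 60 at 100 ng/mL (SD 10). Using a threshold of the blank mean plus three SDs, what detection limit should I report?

Let's begin with why light gets through. DMOAP holds E7 upright, and the free air surface favours the same alignment, so a clean film looks dark between crossed polarizers. Adsorbed albumin disturbs that anchoring, and the tilted liquid crystal transmits light. With no albumin we expect a dark, uniform field, which fits our blanks at 5 grey levels with an SD of 1.

We have no spacers, so could varying thickness imitate or hide protein? Thickness changes the retardation of a tilted film, so it can affect how bright a positive slide looks. An upright film, though, has essentially no retardation along the viewing direction at any thickness. A fixed spin programme should also give fairly repeatable films, and our five independent preparations already include whatever variation remains. To undo detection at 10 ng/mL, it would have to remove about 12 of the 15 grey levels above background, whereas the total observed SD is 4. It may contribute to that scatter, but it doesn't explain the rise with concentration.

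Could drying marks, dust or dewetting supply the light instead? The water blanks go through the same rinsing, drying and coating, so these should brighten them too. They remain dark and consistent, and the albumin slides climb steadily to 60.

Our threshold is therefore 5 plus three times 1, or 8 grey levels. At 1 ng/mL the mean of 6 falls below it. At 10 ng/mL the mean of 20 clears it by three of that group's own SDs, so individual slides should nearly always be positive. We should report a detection limit of 10 ng/mL, stated as the lowest tested concentration meeting the criterion, equivalent to 50 pg applied in 5 μL. The actual crossing lies between 1 and 10 ng/mL, and we would need intermediate standards to claim a lower value.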